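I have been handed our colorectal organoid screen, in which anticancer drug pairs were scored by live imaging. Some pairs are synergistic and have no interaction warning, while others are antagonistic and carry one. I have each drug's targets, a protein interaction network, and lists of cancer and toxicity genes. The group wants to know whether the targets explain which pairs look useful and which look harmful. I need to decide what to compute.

First I should spread each pair's pooled targets through the network by random walk with restart, using restart probability 0.5. Then I'll rank the non-target genes above the probability curve's elbow and test disease and toxicity enrichment separately. Shortest-path separation would mislead me, because synergistic, unflagged pairs tend to sit nearer both lists, so nearness cannot stand for risk. After propagation, I expect them to favor disease genes, and the flagged antagonists to favor general toxicity and liver injury genes. Heart and nerve toxicity may still run backward, so I won't trust those scores.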